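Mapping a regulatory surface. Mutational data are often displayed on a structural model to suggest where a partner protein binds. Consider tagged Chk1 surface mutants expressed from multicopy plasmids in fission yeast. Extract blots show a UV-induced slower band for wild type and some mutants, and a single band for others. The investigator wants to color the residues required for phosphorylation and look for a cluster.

The map is only as reliable as its negative calls. Weak phosphorylation may produce no visible shift even when wild type shifts clearly, making dispensable residues appear essential. Before coloring any residue, immunoprecipitate the unshifted mutant from 10 mg of protein from both untreated and irradiated cells, then blot for phospho-S345 and the tag. A reproducible induced band of any strength shows that phosphorylation persists. Mark "no detectable S345 phosphorylation" only when the band is missing, recovery matches a responding wild type, and S345A and vector controls lack phospho-signal. Otherwise, mark the residue unresolved.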